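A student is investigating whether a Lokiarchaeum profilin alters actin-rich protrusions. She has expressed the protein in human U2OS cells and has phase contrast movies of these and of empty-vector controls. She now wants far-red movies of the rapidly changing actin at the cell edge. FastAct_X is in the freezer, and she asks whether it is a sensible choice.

Fluorescence above background scales with the amount of filament multiplied by the fraction occupied by probe. That fraction depends on entry into the cell and binding to its actin. In living Asgard archaea, eukaryotic experience predicts the outcome poorly, and Lokiarchaeum stains with original FastAct but barely with FastAct_X.

Here only the profilin is archaeal. The membrane and filaments are human, so the usual selection for fast turnover applies. She should use FastAct_X according to the supplier's mammalian protocol, treat both groups identically, and make the routine check against unstained cells.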